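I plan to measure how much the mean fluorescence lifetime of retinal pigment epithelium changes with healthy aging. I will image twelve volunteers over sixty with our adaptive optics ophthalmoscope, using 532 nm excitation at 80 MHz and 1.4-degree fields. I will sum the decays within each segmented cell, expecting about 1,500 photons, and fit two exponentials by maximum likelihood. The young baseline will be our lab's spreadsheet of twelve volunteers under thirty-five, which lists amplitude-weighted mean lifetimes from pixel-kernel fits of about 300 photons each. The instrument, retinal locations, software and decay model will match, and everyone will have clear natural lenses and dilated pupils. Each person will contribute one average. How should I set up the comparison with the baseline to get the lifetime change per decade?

It is tempting to subtract the spreadsheet mean from the older mean and divide by the age gap, so let us see what else could separate the groups. Matching the instrument, locations and decay model removes most technical differences, and one average per person avoids treating cells as independent. Even clear lenses fluoresce more with age, but confocal adaptive optics detection should reject most of that light.

What remains unmatched is the fitting. We would have about 1,500 photons per decay in one group and 300 in the other. Maximum likelihood is not generally unbiased at low counts, and 300 photons constrain two exponentials poorly. The amplitude-weighted mean is particularly sensitive to the short component. Fitting a summed cell decay also need not give the average of its kernel fits.

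Would averaging across each person save us? It reduces scatter but leaves bias intact. Because the fitting method changes exactly with age group, any offset would look like aging, and we cannot tell its size or direction from the spreadsheet.

We should therefore refit the young volunteers' raw decays with the same cell segmentation and amplitude weighting, randomly thinning photons where needed to match counts. If only the spreadsheet survives, we get the same matching by processing the older eyes with the original 300-photon kernels, keeping the cell fits out of the age comparison.

We then take the older mean minus the young mean, divide by the difference in the groups' actual mean ages in decades, and calculate a confidence interval from the variation between people. This is an average cross-sectional slope, since we have nobody in middle age.

We would tentatively expect longer lifetimes in older eyes. We can be much surer that matched processing is needed, because a fitting offset could rival a modest age effect.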